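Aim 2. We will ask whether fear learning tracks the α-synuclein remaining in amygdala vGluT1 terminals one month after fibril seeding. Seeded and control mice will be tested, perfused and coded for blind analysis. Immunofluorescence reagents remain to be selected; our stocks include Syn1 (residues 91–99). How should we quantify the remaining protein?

Review: Observer bias is the obvious objection, but blinding answers it. My concern is measuring by binding while the target changes its packing, since inaccessible material gets scored as missing. Amyloid-beta fibrils grown with an amphipol polymer, for instance, barely light up their usual dye, possibly because they are coated.

Aggregation may likewise obscure Syn1's epitope beside the fibril core. The most affected mice would look the most depleted, and you could blame poor learning on protein loss when you were partly measuring aggregation.

Specify two antibodies, Syn1 and a C-terminal one such as Syn9027 (130–140), on adjacent series from every mouse. Measure background-subtracted intensity within terminals outlined on vGluT1 alone, and average per animal. Correlate behaviour with each antibody's intensity, which is more consistent between them than positive counts. Claim depletion only where both decline.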